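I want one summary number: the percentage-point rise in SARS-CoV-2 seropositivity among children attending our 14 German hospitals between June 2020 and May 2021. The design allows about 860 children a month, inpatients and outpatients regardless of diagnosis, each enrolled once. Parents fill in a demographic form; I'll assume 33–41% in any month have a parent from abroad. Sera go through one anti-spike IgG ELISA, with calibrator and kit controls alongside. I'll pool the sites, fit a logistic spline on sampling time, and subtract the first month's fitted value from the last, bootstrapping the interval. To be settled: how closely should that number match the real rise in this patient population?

Since you sample different children each month, a changing mix could masquerade as a trend. The distortion is the change in a group's share multiplied by its difference in seropositivity. Even if children with a parent from abroad moved across your full eight-point range and were ten points more often positive, the effect would be only 0.8 points. Similarly, a ten-point shift between age groups differing by three points gives 0.3. The spline smooths random fluctuations, and any real change in who attends belongs to the population you are describing.

From the child's side, IgG appears two to three weeks after infection, usually lasts for months, and is stable through ordinary serum handling. Some children will be sampled too early or after it has faded, but that matters mainly for cumulative infection, whereas your target is seropositivity. A steady false-positive background largely cancels on subtraction.

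Vaccination also produces anti-spike IgG, but by May 2021 it had reached very few German minors, mainly prioritised 16- and 17-year-olds, so its contribution should be small.

Your number should therefore match the real rise well, with sampling error the main limitation. For an illustrative rise from 2% to 10%, 860 children at each end give eight points with a 95% margin of roughly two. The spline may tighten that a little, and demographic distortion is probably under half a point. Keep the hospitals' contributions reasonably steady, refit the spline in each bootstrap sample, and report the difference as planned.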